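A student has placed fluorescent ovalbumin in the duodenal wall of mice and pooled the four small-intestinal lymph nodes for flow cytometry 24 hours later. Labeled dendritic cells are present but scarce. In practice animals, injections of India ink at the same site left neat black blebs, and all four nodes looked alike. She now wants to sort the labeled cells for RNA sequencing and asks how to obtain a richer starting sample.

The telling detail is that India ink was her only guide to which node to collect.

**1. Why did no node stand out?**
India ink, like graphite, remains in the mouse intestinal subserosa without visibly draining, even after a correct injection. Switching to 2% Evans or Chicago blue would give drainage, but with too much spread to single out a node.

**2. How should she find the right one?**
She should use black Chinese calligraphy ink, which stays localized and arrives at the node within seconds. AMI works, but the evidence is qualitative and brand-specific, so she should first check her undiluted ink for a compact deposit and prompt drainage in the ileum. Then, in an anesthetized mouse, she should film the exposed nodes while raising a 10 µl duodenal subserosal bleb with a 29G needle, held flat and bevel up. She should follow the lymphatic and photograph at one minute, expecting the most proximal node.

**3. How does this improve the sort?**
Pooling one draining node with three others can dilute the signal about fourfold. She should give antigen to separate mice, analyze nodes individually at 24 hours, and sort from the confirmed node.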